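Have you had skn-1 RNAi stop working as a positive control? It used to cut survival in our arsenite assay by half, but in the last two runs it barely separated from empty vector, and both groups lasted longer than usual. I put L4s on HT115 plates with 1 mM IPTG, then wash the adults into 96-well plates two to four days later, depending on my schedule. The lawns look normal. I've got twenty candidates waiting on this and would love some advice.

My best bet is worm age. Stress resistance changes considerably over the first days of adulthood and can rise, while the SKN-1 response weakens with age. Testing at four days instead of two could therefore explain both longer survival and the smaller gap. Check whether the bad runs had the longer intervals, then fix the timing at 48 hours after L4, keeping progeny out of the wells.

Next is a weaker arsenite challenge, since failed RNAi alone wouldn't make empty vector worms last longer. Make fresh solution, wash three times to remove bacteria, and keep the carryover volume constant.

Third is poor knockdown, which a normal lawn doesn't exclude. Restreak from frozen stock on ampicillin and tetracycline, sequence the insert, and use IPTG plates under two weeks old. For a free check, look at eggs laid after 24 to 48 hours of feeding, as most should fail to hatch on skn-1 RNAi.

Before starting the candidates, compare vector and skn-1 at two and four days, with old and fresh arsenite. Separation only at two days points to age, separation only with fresh solution points to the arsenite, and plentiful hatching points to the RNAi. If the gap remains small, start feeding at L1. Once it's back, include both controls on every screening plate.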